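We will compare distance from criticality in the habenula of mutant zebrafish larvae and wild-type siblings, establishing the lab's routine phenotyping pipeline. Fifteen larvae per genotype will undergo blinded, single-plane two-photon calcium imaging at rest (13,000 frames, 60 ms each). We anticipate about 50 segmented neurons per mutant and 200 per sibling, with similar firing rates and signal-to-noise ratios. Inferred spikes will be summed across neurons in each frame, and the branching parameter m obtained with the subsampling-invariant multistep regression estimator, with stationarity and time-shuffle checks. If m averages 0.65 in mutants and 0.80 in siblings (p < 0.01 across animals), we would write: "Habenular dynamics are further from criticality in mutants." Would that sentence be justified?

The estimator fits the decay of the population autocorrelation across lags. With 60 ms frames, m values of 0.65 and 0.80 correspond to decay times of about 140 and 270 ms. Each recording lasts 780 seconds, so duration is ample. Stationarity checks address drift, and testing across animals avoids pseudoreplication.

The remaining asymmetry is 50 neurons against 200. Subsampling invariance holds when observing fewer units only rescales the autocorrelation at nonzero lags, leaving its shape unchanged. This is true for spikes sampled from a simple branching process, where sampling noise is uncorrelated between frames.

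Spikes inferred from calcium need not satisfy that condition. Indicator decay, imperfect deconvolution and intrinsic bursting give each neuron its own correlation across several frames, on timescales close to those being fitted. In a sum of N neurons, these private contributions grow as N, whereas shared contributions grow as N(N − 1). The shared component therefore has about four times the relative weight with 200 neurons as with 50.

If the private component decays faster than the shared one, the smaller sample yields a lower fitted m even when the underlying dynamics are identical. That is the direction of the anticipated result. Similar firing rates and signal-to-noise ratios do not remove this weighting, and time shuffling destroys both components, so the check would pass either way. A small p-value would show only that the difference is consistent, as a cell-count bias would also be.

The sentence is therefore not justified by the planned analysis alone. The pipeline should repeatedly draw the same number of neurons from every larva, about 50 or the lowest usable count, refit m over the same lags, and compare the per-animal averages. The claim should be made only if the genotype difference persists at matched neuron counts.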